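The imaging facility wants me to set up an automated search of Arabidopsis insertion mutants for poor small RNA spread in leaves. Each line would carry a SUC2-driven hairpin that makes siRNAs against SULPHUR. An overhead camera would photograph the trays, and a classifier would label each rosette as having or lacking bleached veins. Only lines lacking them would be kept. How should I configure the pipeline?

First I'll change the reporter to an artificial miRNA against SULPHUR driven by the epidermal ATML1 promoter, using a single-locus line with abundance similar to an established SUC2 miRNA reporter. The whole blade then bleaches through movement into the mesophyll, and defects like those of *pmr5* and *pmr6* appear as partial regreening.

The proposed classifier could call both of those mutants normal. Their SUC2 halos shrink but remain clear despite much poorer movement between cells. Using a hairpin doesn't get round this, because halos persist with a SUC2-driven siRNA too. A camera asking whether halos exist would repeat the mistake of a person glancing at the tray.

So the software should return a continuous value, chlorotic pixels divided by rosette pixels, with the parent on every tray for comparison. Greener lines with less miRNA will stay on the list until I've compared their mesophyll/epidermis miRNA ratio with the parent's, since a drop supports impaired transport.

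I'll request the reporter change now and configure the pipeline to measure area.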